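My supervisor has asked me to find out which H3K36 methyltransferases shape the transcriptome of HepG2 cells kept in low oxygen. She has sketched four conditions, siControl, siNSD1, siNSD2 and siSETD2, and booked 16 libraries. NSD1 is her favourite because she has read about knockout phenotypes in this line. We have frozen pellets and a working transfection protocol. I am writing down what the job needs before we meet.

What would I conclude if siNSD1 left H3K36me2 unchanged but shifted some genes? I would be tempted to report redundancy and a few specific targets. Yet HepG2 barely transcribes NSD1, with mRNA at about 1% of TBP or below. The likelier explanation would be that I had removed nothing and sequenced off-target effects and noise. So the starting levels have to decide the design.

First, I will pull two independent control RNA-seq datasets for the line. For each enzyme and TBP, I will divide by the protein-coding total and multiply by a million. Below 1 part per million is my rough warning level.

Second, and most important, I will measure all three in our cells, including under low oxygen. That means RT-qPCR with a no-reverse-transcriptase control, a look at the raw Ct values, and westerns beside a line known to express each protein. Whether the published phenotypes reflect different stocks, residual protein or artefact is unsettled. If we have an NSD1 band of the right size that siRNA removes, her sketch stands.

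Third, if NSD1 is undetectable and the others pass, I will propose control, NSD2, SETD2 and combined NSD2 and SETD2 knockdown, each in quadruplicate. Non-targeting siRNA will bring the singles up to the same total dose.

Fourth, I will offer her another route to NSD1. We could restore it alongside a catalytically inactive version, or use a line that expresses it. Other liver cancer lines are worth checking.

Fifth, I will adjust my expectations. With NSD1 missing, losing NSD2 may reduce H3K36me2 more sharply. That is only an inference, and the targets might differ in cells that have both.

Finally, nothing gets sequenced until each target has dropped from a clearly measurable level and I have blotted its mark against total H3. The genes we care most about will then need a second siRNA or rescue.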